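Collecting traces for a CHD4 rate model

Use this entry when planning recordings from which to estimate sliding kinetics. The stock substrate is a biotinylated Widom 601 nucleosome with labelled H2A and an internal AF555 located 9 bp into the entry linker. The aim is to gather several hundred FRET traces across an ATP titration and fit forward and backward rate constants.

1. Run a native-gel sliding assay on matched particles with and without AF555, using a common stain. This dye makes CHD4 sliding less complete, but labs get different results, so look for a reproducible deficit in ours.
2. Add CHD4-only and CHD4 plus non-hydrolysable AMP-PNP recordings to the titration. Binding generates about half the rise, which a direct fit would count as sliding.
3. Assign to hydrolysis only the rise above both controls.
4. Do not fit resets as backward steps. They follow about two thirds of rises even without ATP.
5. Measure productive sliding with a dye on a linker-free exit end, where sliding lowers FRET and binding does not alter it.

Is this sure to deliver a full model? No. You can rely on the controls to expose the binding signal, and on the exit dye to report departing DNA. Exit traces cannot supply entry kinetics, however, because exit FRET falls in steps while entry FRET climbs gradually. Fit the two sides separately, and take productive sliding from the exit data.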